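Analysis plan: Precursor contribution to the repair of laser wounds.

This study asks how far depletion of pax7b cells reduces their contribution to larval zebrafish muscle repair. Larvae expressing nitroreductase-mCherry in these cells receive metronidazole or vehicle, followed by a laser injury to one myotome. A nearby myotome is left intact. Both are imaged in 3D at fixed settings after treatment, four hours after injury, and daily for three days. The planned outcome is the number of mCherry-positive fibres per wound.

A total count would understate the effect of ablation. Injured fibres can turn red without any fusion, probably by absorbing mCherry from dying cells. Neither control reveals this, since it requires ablation and injury together. Each fibre will therefore be classified by its history.

1. Fibres that are red before injury will be recorded as previously labelled.
2. Fibres that redden within hours, only at ablated wounds, and then fade will be excluded as probable uptake.
3. Fibres that gain lasting label from about one to two days, with the window set from vehicle larvae, will alone count as candidate repair.

Doubtful cases will be filmed about every ten minutes for a mononucleate cell merging with a fibre as label spreads.

Survival will be measured separately from intact mononucleate precursors relative to vehicle and checked against an independent reporter. Fast-moving, debris-laden phagocytes will be omitted, and both exclusions will be reported. Because uptake is inferred and the size of the bias is unknown, we will present counts with and without the transient fibres.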